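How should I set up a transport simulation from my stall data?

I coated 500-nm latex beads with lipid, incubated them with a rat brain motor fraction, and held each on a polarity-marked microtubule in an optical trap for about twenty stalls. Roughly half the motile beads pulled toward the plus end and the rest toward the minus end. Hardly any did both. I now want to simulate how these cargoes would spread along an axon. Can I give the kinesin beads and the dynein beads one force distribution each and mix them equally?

Records like yours come from the small patch of bead facing the microtubule, roughly a tenth of its surface. Engaged motors and the nearby coverslip probably keep the bead from turning, so twenty stalls sample one patch twenty times. Your two classes could be a single population carrying both motors, which would need a very different simulation. A fluid coat is no guarantee against this, since motors can diffuse out of the patch well before they bind. The mechanism is not settled, but you can test the beads directly.

1. Hold a bead on the microtubule, allow about 45 seconds for activity, and note the direction of several stalls.
2. Raise it clear of both microtubule and coverslip.
3. Switch the trap off briefly so that it tumbles, keeping it in sight. This is what gives you a fresh sample.
4. Catch the same bead and record again on the same microtubule.
5. Repeat, scoring "both" once it has stalled clearly in each direction.

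Count each active placement as one trial. Estimate p as the plus-end share of one-way first placements. For similar beads and independent placements, a fraction 2p(1−p) should reverse on the first retest if all carry both motors, which is about half in your case. Separate kinesin and dynein populations would give no reversals. The chance of missing a motor after n active placements is pⁿ + (1−p)ⁿ, so you need six to get below 5%.

Keep the bead diameter fixed, and cross-check with the dynein inhibitor ciliobrevin. If minus-end beads also carry kinesin, motion should become plus-directed without the motile fraction falling. Tug on any arrested beads with the trap, because a stuck bead cannot show that a motor is absent.

Then build your simulation from the retested fractions of kinesin-only, dynein-only and mixed beads.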